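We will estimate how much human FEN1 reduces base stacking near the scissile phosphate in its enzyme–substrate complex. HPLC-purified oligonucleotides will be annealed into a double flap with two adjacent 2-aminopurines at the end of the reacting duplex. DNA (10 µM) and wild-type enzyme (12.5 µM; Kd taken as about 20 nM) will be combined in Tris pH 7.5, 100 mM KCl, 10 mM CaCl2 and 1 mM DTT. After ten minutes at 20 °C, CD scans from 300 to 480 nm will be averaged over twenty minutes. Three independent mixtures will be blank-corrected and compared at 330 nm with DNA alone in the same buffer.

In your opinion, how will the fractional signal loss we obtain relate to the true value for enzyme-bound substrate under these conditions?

The measured loss will match the bound-state value if nearly all the DNA is bound, it stays intact, and the signal comes from the 2-aminopurine pair.

Binding leaves about 2.5 µM enzyme free, over a hundred times the Kd, so occupancy is about 2.5/(2.5 + 0.02), or 99%. Even tenfold weaker binding would give about 94%. Enzyme would become limiting only if more than a fifth of the nominal protein were unable to bind, which nothing here suggests.

Cleavage deserves a closer look because, with enzyme in excess, a single turnover would consume all the substrate. The scans span 10 to 30 minutes after mixing, so 10% cleavage by their midpoint would need a rate of only about 0.005 per minute, against roughly hundreds per minute or more in magnesium. Calcium, however, supports binding and positioning of the DNA without supporting appreciable hydrolysis, and it competitively inhibits the magnesium reaction. Contaminating magnesium, perhaps a few micromolar, would face a several-thousandfold calcium excess at an active site that needs two catalytic ions. Significant product formation is therefore unlikely, and a denaturing gel of the recovered sample could document this.

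The signal itself is small, roughly a millidegree in a 1 cm cell, so a baseline error of 0.05 millidegrees would shift the result by about five percentage points. Protein and ordinary bases contribute very little at 330 nm, and the long-wavelength part of each scan reveals offsets. This mainly limits precision, while the matched buffer accounts for calcium's effect on free DNA.

The fractional loss should therefore closely match the true value for intact, enzyme-bound substrate in calcium. Unbound DNA will cause an underestimate of about 1% of that value, probably smaller than the scatter between mixtures. The figure describes lost exciton coupling between the two bases, which reflects their stacking geometry.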